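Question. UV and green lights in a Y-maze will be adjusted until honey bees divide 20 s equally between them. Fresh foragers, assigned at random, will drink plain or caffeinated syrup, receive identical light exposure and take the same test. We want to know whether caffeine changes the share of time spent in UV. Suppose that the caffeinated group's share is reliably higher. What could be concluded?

Model answer. The score merges two behaviours, entering and staying, and a total can conceal parts that move oppositely. Thus an antibody that sees both forms of a brain enzyme can miss a loss of the mature form when the immature one accumulates. Likewise, time-matched UV draws only about a third of first entries, probably because it holds bees longer and is dimmed to compensate.

That imbalance may well be present here. However, both randomised groups face the same lamps for the same period, so the calibration cannot itself separate them, and the question concerns time alone. We can conclude that caffeine increases the share of this 20 s test spent in UV.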